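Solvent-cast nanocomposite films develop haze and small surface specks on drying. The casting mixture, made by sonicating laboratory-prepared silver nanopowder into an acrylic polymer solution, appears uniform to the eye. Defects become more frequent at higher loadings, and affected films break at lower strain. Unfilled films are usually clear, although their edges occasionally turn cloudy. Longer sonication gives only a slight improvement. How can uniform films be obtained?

Your best bet is to avoid drying the silver, since dried powder forms aggregates that sonication barely breaks. Transfer freshly washed particles into the casting solvent, spin out coarse material, then add polymer solution gradually.

To locate the problem, examine a wet drop under a microscope as it dries:

- Specks present from the start indicate surviving aggregates or insoluble synthesis salts, so wash more thoroughly and filter at about 1 µm. If you used borohydride, wash in water alone, since acetone can precipitate sodium borate with the particles at every wash.
- Specks that develop during drying suggest a coating incompatible with the acrylic. Remove excess stabilizer or exchange it for a compatible one, such as thiol-terminated PMMA.
- Cloudiness that also appears in unfilled polymer suggests moisture condensation, probably a secondary cause here. Use dry, slower-evaporating solvent and cast covered, below about 40% humidity.

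If specks persist, add an acrylic-compatible pigment dispersant or lower the loading.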